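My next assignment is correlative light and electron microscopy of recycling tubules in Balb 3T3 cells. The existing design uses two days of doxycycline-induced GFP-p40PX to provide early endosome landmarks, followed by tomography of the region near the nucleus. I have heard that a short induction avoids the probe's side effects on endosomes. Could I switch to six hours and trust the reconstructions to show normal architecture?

I cannot keep the two-day design. That much PX expression removes the central recycling compartment, sending Rab11a into peripheral puncta while transferrin gathers in enlarged endosomes. I would be reconstructing the probe's handiwork.

Six hours might avoid this, but for now it is only a sensible guess. A faint signal will not settle the matter, given that dimmer cells also lose central transferrin receptor. Neither will transferrin release, which carries on normally without the compartment. And a handful of tomograms is too few to judge how often the cluster survives.

Before embedding anything, I will induce for six hours, load labelled transferrin during the last 45 minutes, and stain Rab11a. On the confocal I will score a few dozen cells, including barely green ones, for central clusters of each marker. I need parental cells mixed onto the coverslip, plus equally induced GFP-only and R57Q cells.

Matching frequencies will let me proceed. A deficit means another round with less doxycycline or time. If it persists, I will section probe-free cells, using labelled transferrin to find the region.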